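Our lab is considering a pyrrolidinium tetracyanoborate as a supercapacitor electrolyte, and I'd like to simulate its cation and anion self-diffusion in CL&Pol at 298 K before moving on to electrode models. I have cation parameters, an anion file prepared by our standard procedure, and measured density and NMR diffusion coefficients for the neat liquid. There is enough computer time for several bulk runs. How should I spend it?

Spend it first on comparing two sets of anion charges. Your standard file probably uses CHELPG, a fit to the electrostatic potential. In CL&Pol models of alkyl and ether-functionalized phosphonium tetracyanoborates at 298 K, those charges leave the anions inclined to aggregate and make both ions several times too slow. Atomic dipole moment corrected Hirshfeld (ADCH) anion charges, with Lennard-Jones scaling limited to cation–anion pairs, bring those liquids into agreement with measured density and diffusion. You share their anion, but it isn't established that the behavior carries over to pyrrolidinium, so let your measurements choose.

1. Confirm where your present charges came from. Prepare a CHELPG set and an ADCH set for the same anion geometry, and check that each sums to −1.
2. Make two polarizable models that differ only in those charges. Keep the cation, polarizabilities, box size, thermostat and run length the same.
3. Use identical Lennard-Jones scaling in both, and record which pairs it covers. Scaling only the cation–anion well depths is the setting that works for the phosphonium salts. In those liquids, combining ADCH with scaling of all pairs gives too low a density and diffusion around ten times too high.
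4. Equilibrate both at 298 K and ambient pressure, then average the density.
5. Continue until the mean squared displacement of each ion is linear in time. Take one sixth of the slope as its diffusion coefficient, and treat finite-size effects the same way in both models.
6. Compare the models with each other. A several-fold gap in diffusion tells you that the charge scheme matters for your electrolyte.
7. Compare each with your measured density and both NMR coefficients.

Don't substitute a cheap fixed-charge run at 400 K or a check on the order of different cations. Both look reassuring for the phosphonium liquids even with the unsuitable charges. Take whichever set better reproduces your density and diffusion forward to the electrode work.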